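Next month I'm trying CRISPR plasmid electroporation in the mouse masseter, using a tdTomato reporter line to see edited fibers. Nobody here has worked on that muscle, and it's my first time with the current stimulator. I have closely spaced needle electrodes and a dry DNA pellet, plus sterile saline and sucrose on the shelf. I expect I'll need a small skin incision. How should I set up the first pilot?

I'd start with four mice and establish delivery alongside editing. Put CRISPR plus a little GFP plasmid in one masseter and, assuming a lox-stop-lox reporter, Cre plasmid in the other as a positive control.

For a constant-current stimulator, dissolve the DNA at 1 to 2 µg/µL in sterile isotonic sucrose (about 9.25%), whose low conductivity gives a stronger local field per milliamp. Saline is better if you hit the voltage limit or follow a conventional constant-voltage protocol.

Rehearse with dye on a cadaver, and check the output across a 1 kilohm resistor with an oscilloscope. Under approved anesthesia and analgesia, expose the superficial masseter through a 3 to 5 mm incision, avoiding the facial nerve branches and parotid duct. With the stimulator already armed, slowly inject 10 to 15 µL along the fibers, blot the surface, and straddle the site with the electrodes about 2 mm deep.

Immediately give five 20 ms pulses at 1 Hz. The sucrose advantage fades within minutes in limb muscle, and probably in masseter too, so keep the delay short and consistent. As starting points, choose currents giving about 100 V/cm in two mice and 150 V/cm in the others. With a 2 mm gap and 1 kilohm load, that means 20 and 30 mA. Record the delay, and check the actual load from the pulse voltage.

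Provide softened food, monitor weight, and harvest at two to three weeks, fixing before freezing to retain fluorescence. Green fibers without red, alongside a working Cre control, point to an editing problem.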